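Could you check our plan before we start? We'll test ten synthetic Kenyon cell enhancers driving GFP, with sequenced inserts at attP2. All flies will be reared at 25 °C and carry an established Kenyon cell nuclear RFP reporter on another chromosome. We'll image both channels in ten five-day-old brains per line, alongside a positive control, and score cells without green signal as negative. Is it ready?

Reading darkness as inactivity always assumes that something was there to light up. In screens like yours, a line that has lost or altered its Kenyon cells can seem to carry a silent enhancer, however well the insertions are matched. That confusion requires the test reporter to be the only evidence of the cells.

Your red nuclei supply separate evidence. Their label doesn't depend on the enhancer under test, and it shows the presence and identity of the cells in the very brain you're scoring. A Dachshund stain would duplicate that information.

Go ahead as written. Call a line active when GFP appears in the red cells. When a normal red population has none, write, "No GFP was detected in RFP-positive Kenyon cells at five days," and give the brain count.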